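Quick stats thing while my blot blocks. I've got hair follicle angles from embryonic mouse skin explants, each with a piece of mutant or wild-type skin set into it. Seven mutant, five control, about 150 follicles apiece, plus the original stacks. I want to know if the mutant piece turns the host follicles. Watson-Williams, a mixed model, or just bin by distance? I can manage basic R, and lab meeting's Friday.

Bin by distance, then compare one number per explant. Watson-Williams on pooled follicles inflates your sample size, and ordinary mixed models mishandle raw angles.

1. Express each host follicle's angle as its absolute deviation (0 to 180°) from the anteroposterior axis, or from that explant's distant follicles.
2. Choose a near zone before comparing groups, say 200 microns from the graft edge, and average the deviations per explant.
3. Run `wilcox.test(deviation ~ genotype, data = explants, conf.int = TRUE)` on those twelve values.
4. For Friday, plot deviation against distance, one line per explant.

Also overlay the measured directions on your stacks. That catches flipped images and reveals swirls or one-sided turning, which averaging can hide. A badly seated piece might itself turn follicles, so check side views for bulging or puckering, blind to genotype and angles, and see whether the effect holds without those explants.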